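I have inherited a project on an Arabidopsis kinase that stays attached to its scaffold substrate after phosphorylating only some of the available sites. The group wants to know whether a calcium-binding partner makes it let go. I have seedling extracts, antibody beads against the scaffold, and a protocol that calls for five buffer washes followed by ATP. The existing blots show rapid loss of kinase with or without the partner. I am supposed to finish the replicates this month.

First I need to put ADP and magnesium back on the washed beads. A kinase that has just transferred phosphate holds ADP, and five nucleotide-free washes could remove it without separating the proteins. If the partner works by helping ADP leave, our washes have already done its job. More replicates would only repeat that error.

I will split the beads in buffer containing 10 mM MgCl₂ and give half 10 µM ADP, increasing the incubation until release by ATP alone falls no further. Without another wash, each half will receive buffer, 100 µM ATP, partner, or ATP plus partner, all at matched calcium. I will follow kinase per unit of scaffold relative to time zero.

Those nucleotide concentrations are starting points, since support for this approach comes from one animal complex. Free ADP competes with ATP, so I must titrate their ratio and then hold it fixed. I am looking for slower release after loading that the partner reverses. If loading has no effect, I will consider other partners, membranes or phosphatases.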